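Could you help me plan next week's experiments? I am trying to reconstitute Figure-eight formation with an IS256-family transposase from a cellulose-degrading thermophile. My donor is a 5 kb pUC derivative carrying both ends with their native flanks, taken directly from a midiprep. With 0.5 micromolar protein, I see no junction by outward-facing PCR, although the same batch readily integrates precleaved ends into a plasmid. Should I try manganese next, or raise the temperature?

Change the donor's topology before trying either. Your midiprep is mostly supercoiled, and that form can block detectable end joining by an enzyme that prefers it as an integration target.

First, digest the donor at a unique backbone site, leaving both ends and their flanks intact. Confirm the cut on a gel and clean up the DNA. Only then add transposase, since a later digest cannot rescue a reaction that never occurred.

Make this your main condition at your present protein concentration, and run equal supercoiled donor beside it. Include a linear donor with only one end and a reaction without protein. After stopping the reactions, cut the supercoiled sample too, so that both templates amplify comparably.

Look for a band equal to the two primer-to-end distances plus a spacer of several base pairs. Clone it and screen a few dozen colonies, as many may not contain junctions.

Support for this preference is limited to one enzyme and one donor, so let your paired reactions decide whether it holds for yours.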